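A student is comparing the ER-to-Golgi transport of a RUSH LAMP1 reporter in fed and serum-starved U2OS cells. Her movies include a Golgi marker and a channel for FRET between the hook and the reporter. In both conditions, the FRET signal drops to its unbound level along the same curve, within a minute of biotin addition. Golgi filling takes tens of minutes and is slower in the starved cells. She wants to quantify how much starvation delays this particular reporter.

Fit the RUSH curves as usual and compare their half-times. The justification follows from how the signal arises.

Each molecule is first freed and then transported, so its arrival time is T = Trelease + Ttransport. The mean difference between conditions is therefore ΔT = ΔTrelease + ΔTtransport.

When a treatment alters biotin uptake or unhooking, the first term contaminates every RUSH cargo. That is why a general export claim needs another release mechanism and an untriggered endogenous cargo. Here, the matching FRET curves show that ΔTrelease is essentially zero, and the question concerns one reporter. Thus ΔT reflects its transport.

If the freed ER pool E empties at rate k, then dE/dt = −kE and E = E0 exp(−kt). Until onward traffic matters, the Golgi gains what the ER loses, so its intensity G obeys

(G − Gbaseline)/(Gmax − Gbaseline) = 1 − exp(−kt).

Setting this to one half gives a half-time of ln(2)/k. Fit each cell up to its peak within the marker outline, adding a lag if the residuals require one. Report the starved-to-fed ratio for LAMP1, with a confidence interval across independent experiments.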